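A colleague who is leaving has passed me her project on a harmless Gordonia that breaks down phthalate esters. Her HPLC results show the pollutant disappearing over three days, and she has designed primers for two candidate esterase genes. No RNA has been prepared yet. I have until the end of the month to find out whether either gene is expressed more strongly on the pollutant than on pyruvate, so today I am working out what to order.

Lysozyme goes at the top of the order, because everything depends on using enough. Each extraction takes 4 mg, as 100 µL of a 40 mg/mL solution on about 10 mg of wet cells with the medium removed. One hour at 37 °C should open Gordonia reliably, mycolic acids notwithstanding, and no SDS is required. A quarter of an hour at a twentieth of that strength could wrongly persuade me that the enzyme is useless.

The second purchase is a silica column kit, whose lysis buffer goes directly onto the digested cells. With that pairing, failures should be rare. I won't buy TRIzol, since it seldom if ever recovers intact RNA from such digests. Nor will I buy steel beads, which sound right for a tough wall but tend to leave smears or blank lanes.

I also need DNase and enough master mix for controls lacking reverse transcriptase.

I can't assume every strain and kit behaves alike, so this week I'll extract from both carbon sources and look for a clean 23S band about one and a half times as bright as the 16S.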